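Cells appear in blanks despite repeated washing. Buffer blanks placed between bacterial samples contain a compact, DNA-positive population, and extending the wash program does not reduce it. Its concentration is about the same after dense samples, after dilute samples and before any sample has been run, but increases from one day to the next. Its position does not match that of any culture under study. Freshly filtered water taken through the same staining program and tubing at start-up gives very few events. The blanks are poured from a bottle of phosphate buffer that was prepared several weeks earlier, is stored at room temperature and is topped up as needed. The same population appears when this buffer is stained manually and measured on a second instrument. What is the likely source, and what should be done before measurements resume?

The phosphate buffer almost certainly has microbes growing in it. The daily increase suggests growth, and the second instrument rules out carryover.

1. Discard the buffer and any stains or reagents made from it.
2. Prepare fresh buffer in a clean, sterile bottle and filter it at 0.2 µm, since autoclaving alone leaves stainable dead cells.
3. Disinfect any lines and reservoirs that held it, then rinse thoroughly.
4. Resume when stained buffer blanks match filtered water. If they don't, test the stock solutions and tubes.

From now on, refrigerate small dated aliquots and never top up. Review earlier samples washed or diluted with the old buffer, as their counts may include the contaminant, and streak any live cultures it touched to check purity.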